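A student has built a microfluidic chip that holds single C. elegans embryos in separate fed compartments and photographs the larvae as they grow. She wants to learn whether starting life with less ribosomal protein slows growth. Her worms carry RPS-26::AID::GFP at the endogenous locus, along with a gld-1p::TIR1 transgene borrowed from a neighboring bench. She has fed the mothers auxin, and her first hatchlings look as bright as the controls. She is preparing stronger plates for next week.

**1. What should she change first?**

She should change the TIR1 driver. Auxin only triggers degradation where TIR1 is present, and gld-1p can leave hatchling levels unchanged even at 1 mM. It acts mainly in the distal germline, so later synthesis might replace the lost protein, although this explanation is unproven. She should use sun-1p, which is active in the germline and early embryo. The ubiquitous eft-3p can also work, but it depletes the mother's soma too. This advice rests on limited evidence from one protein, so she should confirm it in her own hatchlings.

**2. How should she prepare the animals and check the depletion?**

She makes the tagged gene and sun-1p::TIR1 homozygous, raises mothers without auxin until L4, and moves them to 250 µM IAA for 24 hours at 25°C. Controls are untreated mothers of the same strain, because the tag slightly reduces body size. She loads 1.5- to 2-fold embryos singly into auxin-free compartments with abundant food and images every 10 minutes, aiming for about 100 animals per condition over three experiments. At hatching, she divides background-subtracted fluorescence by body area and normalizes to controls. The target is a 10-15% reduction, and she titrates around 250 µM if she misses it.

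**3. How does she detect an effect on growth, and what does it mean?**

She must measure early, because protein and growth largely recover during L1. She estimates volume V from straightened outlines, assuming rotational symmetry, and applies a three-point median filter. Robust regression of ln V against time over roughly 2.5-6 hours after hatching gives the specific growth rate. She then checks that dimmer hatchlings tend to grow more slowly and that fluorescence and growth recover together. A difference reflects hatching with less protein. It cannot separate reduced maternal loading from degradation in the embryo.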